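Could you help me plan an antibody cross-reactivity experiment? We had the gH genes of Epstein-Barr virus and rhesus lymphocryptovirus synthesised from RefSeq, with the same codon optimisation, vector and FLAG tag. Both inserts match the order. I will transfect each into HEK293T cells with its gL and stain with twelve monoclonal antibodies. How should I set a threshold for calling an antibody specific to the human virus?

Replace the rhesus construct before setting any threshold. Its RefSeq sequence has a probable assembly error near residue 614, which keeps the reading frame but removes a cysteine and severely impairs expression. Even a cross-reactive antibody could therefore look human-virus-specific. Your insert check shows only that the supplier copied the record.

1. Obtain the independently resequenced genome of the same strain. The submission behind RefSeq does not count.
2. Align both gH translations with several homologues and examine every difference, since overall identity hides short defects.
3. Rebuild using the version supported by independent reads and conservation. Check the other gH and both gL sequences too.
4. Express the old rhesus, corrected rhesus and Epstein-Barr constructs with gL. Blot dilutions from equal total protein, and normalise unsaturated FLAG signals to a total protein stain. The size of the deficit is not established, and correction may leave a species difference.
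5. Set the staining threshold against mock-transfected cells, and interpret a negative only after confirming that corrected gH is present and accessible.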